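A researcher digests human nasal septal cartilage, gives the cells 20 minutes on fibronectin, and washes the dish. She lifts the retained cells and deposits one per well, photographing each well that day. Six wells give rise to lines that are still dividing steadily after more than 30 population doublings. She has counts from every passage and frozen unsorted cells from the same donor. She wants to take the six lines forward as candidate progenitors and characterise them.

Question 1. Is it reasonable to treat these lines as candidate progenitors?

Yes, it is. That label becomes misleading when everything that sticks to fibronectin is grown together and assumed to be enriched. About half of a fresh septal digest can attach, and standard stem cell markers rise in culture with or without selection. Here, each line began as one cell in its own well and has kept proliferating. Her case rests on the behaviour of individual clones, which is the usual evidence for a candidate progenitor, so she can go ahead.

Question 2. How should she characterise them?

She should follow the ordinary routine for clonal lines.

First, she should file the photographs documenting each single founder and freeze a stock of every line.

Second, she should calculate the doublings at each passage as log₂(cells harvested ÷ cells seeded), including the initial expansion from one cell. For example, growth from 100,000 to 800,000 cells adds three doublings.

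Third, she should plot cumulative doublings against time and watch for a plateau.

Fourth, she should put each line through bone, fat and cartilage differentiation, with uninduced controls.

Fifth, she should grow equal cell numbers in three-dimensional culture, such as 21 days in alginate, and assess glycosaminoglycan content, matrix staining and collagens I and II. The donor's unsorted cells provide a reference, with culture history matched as closely as possible.

Question 3. What can she conclude if a line performs well?

She can describe a line that keeps dividing and forms all three lineages as a multipotent progenitor clone. The lack of a demonstrated matrix benefit in bulk attached cells does not rule out a superior individual clone. Her conclusion applies to the lines she tested. Findings on septal cells are limited and vary from one laboratory to another, so she should repeat the work with further donors before generalising.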